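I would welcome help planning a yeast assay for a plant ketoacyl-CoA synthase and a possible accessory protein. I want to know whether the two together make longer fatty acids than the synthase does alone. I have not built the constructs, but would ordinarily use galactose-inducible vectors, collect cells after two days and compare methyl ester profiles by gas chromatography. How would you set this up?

Your question is about chain length, and that is the result a two-day galactose induction can get wrong. In INVSc1 yeast, the maize synthases ZmKCS5 and ZmKCS6, partnered with GL2 or GL2-LIKE, simply make more of the existing chains under GAL1 at 48 hours. Expressed from GPD in glucose for 72 hours, they pass the host's 28:0 limit and produce 30:0. This has not been established for other species' proteins, but with nothing yet built, I would start with the conditions that reveal it in maize.

First, choose a wild-type diploid such as INVSc1. Avoid haploids lacking ELO3, where the maize pairs give no extension even under GPD, possibly because the 26:0 and 28:0 precursors are missing.

Second, place each gene behind GPD on a high-copy plasmid, using different selectable markers. Make a strain with both genes, one with each gene alone and one with neither. Fill the gaps with empty vectors so that all four can grow in the same medium.

Third, grow independent transformants in selective glucose medium at 30°C for 72 hours. This is the step to protect. It is unknown whether the promoter, the sugar or the additional day makes the difference, and using all three spares you from having to find out.

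Fourth, prepare the methyl esters, including a spare control spiked with a trace of 30:0. If you cannot see the spike, fix the detection before interpreting any missing peak.

Fifth, ask separately how much very long chain fatty acid each strain contains and how long its longest product is. Taller versions of existing peaks show only increased output.

Finally, compare the pair with all three controls. If it makes nothing longer, report no extension in this host and regime, without assigning that ceiling to the plant. If it alone makes a longer chain, conclude that the accessory protein helps extension, and confirm it in a second diploid such as BY4743.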